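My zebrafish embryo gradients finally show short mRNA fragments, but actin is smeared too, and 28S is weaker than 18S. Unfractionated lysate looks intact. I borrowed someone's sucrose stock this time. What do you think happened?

Most likely the borrowed sucrose contained RNase. Smeared actin and weak 28S indicate general degradation, so don't trust these fragments as decay intermediates. Your intact lysate points to the gradient or, less likely, the fraction collection and extraction.

To check, incubate good RNA with the borrowed stock, fresh sucrose or clean buffer for an hour at 37°C, then run a gel. If all three survive, test a rinse from the fractionator and your extraction reagents. Also hold lysate cold for the length of a run, since endogenous RNases could spare an input extracted immediately.

For the repeat, make fresh RNase-free sucrose, add DTT and RNase inhibitor, clean the tubing and collect straight into TRIzol LS. Don't try rescuing the stock by autoclaving, which won't reliably destroy RNase.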